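Dear Mira,

A neutrophil spun through a density gradient releases some of its myeloperoxidase. Blood analysers that recognise it by that enzyme may then call it a monocyte, although their nuclear channel still counts it correctly. Whenever an identifying signal changes with a cell's condition, the most changed cells can slip out of their category.

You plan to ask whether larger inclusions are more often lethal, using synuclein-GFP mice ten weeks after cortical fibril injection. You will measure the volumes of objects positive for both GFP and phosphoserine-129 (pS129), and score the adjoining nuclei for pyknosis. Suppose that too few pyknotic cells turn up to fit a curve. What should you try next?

Before adding mice, examine your entry rule. Here pS129 corresponds to the enzyme, and GFP morphology to the dependable channel. A small subset of inclusions lacks pS129 and often accompanies pyknotic nuclei, so you would be discarding the events you need. Unlike the neutrophil's loss, this absence is unexplained, and I can't suggest a handling change to prevent it.

Reopen the images with pS129 hidden. Select intense, compact or flame-shaped GFP, using thresholds from unseeded transgenics, assign nuclei in three dimensions, and only then score pyknosis and pS129. Stain adjacent sections for GFAP and NeuN too, and fit astrocytes and neurons separately. By ten weeks most inclusions may be in astrocytes, whose long survival would dilute any neuronal relationship.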